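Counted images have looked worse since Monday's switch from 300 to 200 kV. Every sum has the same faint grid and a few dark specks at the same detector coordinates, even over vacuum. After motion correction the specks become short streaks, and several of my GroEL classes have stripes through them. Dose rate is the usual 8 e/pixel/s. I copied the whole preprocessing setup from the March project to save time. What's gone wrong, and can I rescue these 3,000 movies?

You are almost certainly applying the wrong gain reference, probably March's 300 kV file, copied with the setup. Detector response changes with voltage and time, so the mismatch prints a fixed pattern on every frame. Motion correction then drags uncorrected pixels into streaks, and classification picks up the pattern. The movies are very likely recoverable.

Acquire fresh dark and gain references at 200 kV, in the same counting mode at 8 e/pixel/s, and update the defect map. Reprocess 20 to 50 movies and average their unaligned, gain-corrected sums, which makes any remaining pattern obvious. If the grid and specks vanish, you have your answer. Otherwise, check these in order:

- The reference may be flipped or rotated, especially if the file format has changed. Specks duplicated at mirrored positions give this away, so test the orientations and keep the flattest result.
- The movies may already be gain corrected, so you are correcting them twice. Check the acquisition settings and turn off the second correction. If the camera applied a stale reference, remove its residue with an estimated gain as described below.
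- Specks that remain after the grid disappears are probably bad pixels or dust. Add them to the defect map so they are replaced before alignment.

If a fresh reference doesn't match, estimate one from the movies themselves. Across 3,000 unaligned movies, the specimen averages away and leaves the detector pattern. You can use relion_estimate_gain or cisTEM's sum_all_tif_files, depending on format, leaving out movies with foil edges that recur in the same position.

Then rerun from the raw movies, including motion correction, CTF estimation, picking and classification. Don't just discard the striped classes, because the other particles carry the same error. Before launching, check the other copied values too: voltage must be 200 kV, and pixel size and dose per frame need their 200 kV calibrations.

Should new vacuum images still show the grid with fresh references, ask the facility to check the camera's counting calibration at 200 kV before collecting more.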